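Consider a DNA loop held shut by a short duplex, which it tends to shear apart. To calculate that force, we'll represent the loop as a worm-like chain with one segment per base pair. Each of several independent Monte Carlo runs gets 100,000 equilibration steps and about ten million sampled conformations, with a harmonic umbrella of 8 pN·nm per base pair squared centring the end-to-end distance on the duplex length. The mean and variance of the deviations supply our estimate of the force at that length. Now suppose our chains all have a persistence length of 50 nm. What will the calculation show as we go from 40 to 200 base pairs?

A worm-like chain shorter than or comparable to its persistence length resists bending, so its ends push apart against the duplex. The umbrella holds our sampling within roughly 0.7 base pairs of the target separation. Could this spring distort the force? Over so narrow a window, the chain's free energy is nearly linear, and its slope simply shifts an almost Gaussian distribution. We recover the force as kT times the mean deviation divided by the variance. A stiffer spring shrinks both in proportion, so the chosen stiffness cancels, and our long runs average down the noise.

We will therefore find a shear force that falls steeply and smoothly as the loop lengthens. Bending energy scales roughly as the inverse of contour length, and the elastic force roughly as its inverse square. As rough estimates, we expect about 20 pN at 40 base pairs, several piconewtons at 100, and one to a few at 200. The curve flattens towards the long end, where bending is gentle and thermal fluctuations matter more.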